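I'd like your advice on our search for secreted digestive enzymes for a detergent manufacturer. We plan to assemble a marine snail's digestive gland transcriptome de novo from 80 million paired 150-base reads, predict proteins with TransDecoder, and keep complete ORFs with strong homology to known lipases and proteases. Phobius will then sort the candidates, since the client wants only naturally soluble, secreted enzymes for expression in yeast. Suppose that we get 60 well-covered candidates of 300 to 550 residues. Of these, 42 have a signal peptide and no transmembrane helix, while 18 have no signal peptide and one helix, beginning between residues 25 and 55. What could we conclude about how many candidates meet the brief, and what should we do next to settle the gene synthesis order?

Can I conclude that 42 candidates meet the brief and 18 are membrane proteins? Only if Phobius was given the right N-termini.

Could the 18 be truncated or badly assembled? Good coverage, complete ORFs and strong homology make that an unlikely general explanation. Could they be truly anchored? Yes, because some proteases have a single N-terminal anchor in just this position.

But does a complete ORF establish where translation starts? It does not. TransDecoder tends to favour the longest ORF, which can begin at an upstream in-frame methionine that the snail never uses. The extra residues would push a real signal peptide inward, where Phobius could read its hydrophobic core as a transmembrane helix. With all 18 helices beginning between residues 25 and 55, I take that risk seriously, and greater read depth would not remove it.

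How would I tell the two apart? I would look for a methionine shortly before each helix, restart the protein there and rerun Phobius. A convincing cleavage site, together with a start that aligns with secreted homologues, would support secretion. A conserved cytoplasmic tail and anchored homologues would support exclusion. I would want the homology to agree, since trimming alone can make a true anchor resemble a signal peptide.

Are the 42 safe, then? Most probably are, although a signal peptide also admits proteins destined for lysosomes, ER retention or GPI anchoring.

So what would I order? I would treat 42 as a provisional count and the other 18 as unresolved, and hold the order for the few hours needed to review their starts. I would then synthesise the 42 plus those rescued, dropping any with clear retention or anchoring signals. I am moderately confident that some of the 18 will qualify, but I cannot say how many.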